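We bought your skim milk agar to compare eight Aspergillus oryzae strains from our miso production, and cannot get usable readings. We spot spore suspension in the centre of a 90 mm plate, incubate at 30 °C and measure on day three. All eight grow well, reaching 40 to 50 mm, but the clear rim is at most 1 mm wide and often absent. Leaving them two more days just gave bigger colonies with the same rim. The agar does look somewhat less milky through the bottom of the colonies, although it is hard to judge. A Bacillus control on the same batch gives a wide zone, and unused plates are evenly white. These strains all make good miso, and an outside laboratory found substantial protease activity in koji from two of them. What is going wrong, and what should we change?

Most likely the colonies are spreading as fast as their proteases diffuse, hiding the clearing underneath. The reduced milkiness there supports this, and your Bacillus control shows that the agar works.

Refrigerate before measuring: growth essentially stops, while secreted enzyme keeps diffusing and digesting. Spot about 1,000 spores on 20 ml plates in triplicate, grow for three days at 30 °C, mark the colony edges, then bag and hold all plates at 4 °C for seven days. Record colony diameter, zone diameter and rim width. Timings may need adjusting, so check that colonies stay at their marks and rims widen.

If rims stay narrow, scrape off a colony and hold the plate over black paper, taking care not to raise spores.

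- If the agar is clear underneath, restrict spreading by adding 0.1% Triton X-100 before pouring. Try 0.05 to 0.2% on two strains first, as sensitivity varies, and measure on days two to four.
- If it stays cloudy, readily available nutrients may be repressing protease production. Try 1% skim milk in Czapek salts agar without sucrose or nitrate, sterilising the milk separately.

Halos may miss small differences, and chilling may favour cold-active enzymes. If you are choosing production strains, compare koji extracts, because A. oryzae makes protease quite differently on grain. Grow matched batches, shake 5 g of each in 25 ml of 0.5% saline for an hour, and filter. Put 50 µl into wells cut in your existing plates and measure after about 18 hours at 30 °C, with boiled extract as a control. Passing the extracts through a 0.22 µm filter stops spores from overgrowing the wells.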